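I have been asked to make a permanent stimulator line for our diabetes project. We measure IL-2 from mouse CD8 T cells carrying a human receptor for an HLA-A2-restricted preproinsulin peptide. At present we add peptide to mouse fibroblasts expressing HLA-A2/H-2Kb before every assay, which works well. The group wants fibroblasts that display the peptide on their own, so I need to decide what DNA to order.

IL-2 appears when receptors recognize properly displayed peptide, which tethering alone cannot guarantee. With this chimera, a single-chain trimer using mouse β2m plus Y84A or a disulfide trap can leave good T cells silent. I will therefore order human β2m leader, epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and membrane-anchored A2/Kb with native Y84 and H74L. Nobody knows which change restores recognition, and the support comes from one epitope in tumor cells, so I will check IL-2 against pulsed fibroblasts and an irrelevant-epitope trimer.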